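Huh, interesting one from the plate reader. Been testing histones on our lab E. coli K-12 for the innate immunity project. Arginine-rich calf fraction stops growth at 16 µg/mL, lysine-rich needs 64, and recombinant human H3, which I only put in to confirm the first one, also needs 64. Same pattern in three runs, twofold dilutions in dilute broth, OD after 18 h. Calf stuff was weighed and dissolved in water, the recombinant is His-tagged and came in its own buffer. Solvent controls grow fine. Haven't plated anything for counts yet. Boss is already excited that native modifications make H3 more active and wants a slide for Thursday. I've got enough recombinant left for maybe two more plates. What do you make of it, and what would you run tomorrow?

I wouldn't credit modifications yet. The arginine-rich fraction can be mostly H4, H2A and H2B with little H3, since the name only describes amino acid content. My best bet is that you're comparing different proteins, though your lot needs checking. The recombinant could also be underperforming because of its tag, buffer salts or an overstated concentration. Fourfold is reproducible here, but only two dilution steps.

1. Before spending a plate, run equal nominal masses on a 15 to 18% gel to compare composition and loading, remembering that the tag slows H3. Check concentrations by BCA if the buffer allows.
2. On plate one, compare calf fraction, recombinant H3, and calf fraction with matching amounts of recombinant buffer, in duplicate from 128 to 2 µg/mL. Use polypropylene and about 5 × 10⁵ CFU/mL. If the buffer shifts the calf MIC to 64, that could explain the whole gap.
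3. Include protein-only blanks, and plate the inoculum and clear wells for counts to distinguish killing from inhibition.
4. Save plate two for recombinant H4, alone and mixed with H3, plus H2A and H2B if available. Testing modifications properly needs individually purified native H3 against untagged recombinant in the same buffer.

For Thursday, show all three runs under the title "Mixed calf core histones inhibit E. coli at fourfold lower concentration than recombinant H3," with the gel and lot number alongside. Warn your boss beforehand that the calf activity may not come from H3, and that modifications remain untested.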